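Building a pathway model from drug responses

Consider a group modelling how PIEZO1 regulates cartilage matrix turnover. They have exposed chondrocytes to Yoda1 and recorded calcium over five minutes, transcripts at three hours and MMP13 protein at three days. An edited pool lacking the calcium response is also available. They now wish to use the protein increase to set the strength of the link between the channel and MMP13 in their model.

Only the portion eliminated by removing PIEZO1 belongs in that link. Slow Yoda1 effects often vanish in knockouts, but neither absent calcium signals nor weakened early transcription guarantees this, because prolonged exposure may recruit other routes. Published outcomes differ, so test the cells being modelled. Treat knockout and scrambled-guide cells together and, for every endpoint, estimate R = log(treated/vehicle in knockout) / log(treated/vehicle in control), with its uncertainty. Zero indicates complete dependence, and one indicates independence. Rely on strong responses with low R. Since pools may harbour functional cells, describing a remainder as off-target requires validated null clones.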